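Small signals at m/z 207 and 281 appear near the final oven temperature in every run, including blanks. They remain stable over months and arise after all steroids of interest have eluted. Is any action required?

No action is required. The ions at m/z 207 and 281 are characteristic of normal siloxane column bleed, which increases as the oven approaches its final temperature. Because the signals are small, stable and later than your steroids, they will not affect the results.

Keep a current blank as a reference. If the background eventually climbs or moves into the steroid region, check for an air leak and an exhausted oxygen trap first, since oxygen accelerates damage to a hot column. Until then, carry on as usual.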